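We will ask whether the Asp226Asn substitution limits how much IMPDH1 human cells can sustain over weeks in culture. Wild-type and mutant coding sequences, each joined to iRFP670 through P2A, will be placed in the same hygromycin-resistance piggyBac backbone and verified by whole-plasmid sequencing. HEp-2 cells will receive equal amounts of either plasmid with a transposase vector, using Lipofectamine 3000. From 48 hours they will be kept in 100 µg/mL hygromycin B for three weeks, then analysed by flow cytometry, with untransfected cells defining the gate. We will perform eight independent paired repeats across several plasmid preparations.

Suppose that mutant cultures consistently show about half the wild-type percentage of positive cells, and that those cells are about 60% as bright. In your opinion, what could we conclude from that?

The comparison is well controlled. The constructs share a backbone, are fully sequenced and go through the same selection. A poor DNA preparation or an unlucky transfection could skew one experiment, but would hardly favour wild type consistently across eight paired repeats and several preparations. By three weeks, unintegrated plasmid will also have been largely diluted out, so the signal should mainly reflect stable expression.

The point that most needs thought is whether iRFP670 is a fair stand-in for IMPDH1. P2A yields two separate proteins from one reading frame, so fluorescence tracks how much IMPDH1 is being made. For it to mislead about production, the substitution would have to change ribosome skipping or the reporter's own behaviour. That is unlikely for one residue nearly 300 codons upstream of an identical junction. The mutant protein could have a different half-life, so 60% brightness need not mean exactly 60% as much enzyme, but faster or slower turnover would not itself dim a separate reporter.

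The two measurements also agree. If high mutant expression slows growth or kills cells, weeks of culture will favour cells with fewer copies, less active insertion sites or a silenced cassette that retain enough hygromycin resistance. That gives both fewer positive cells and dimmer ones. The two effects may partly be one downward shift across the gate, so they should not be counted as independent evidence.

We could conclude that Asp226Asn lowers the level of IMPDH1 transgene expression that HEp-2 cells sustain over three weeks, most probably because high expression of the mutant carries a fitness cost. Whether that cost comes from slower division or death, and whether it involves nucleotide imbalance or filament formation, remains open.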